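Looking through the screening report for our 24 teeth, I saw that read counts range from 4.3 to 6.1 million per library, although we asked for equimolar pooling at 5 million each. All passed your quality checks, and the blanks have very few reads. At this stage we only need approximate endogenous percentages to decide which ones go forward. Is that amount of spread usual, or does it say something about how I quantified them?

That spread is entirely usual, and it suggests your quantification was good. Your libraries run from 14% below to 22% above the target, about a 1.4-fold range, and twofold differences are common in equimolar pools. Small pipetting and measurement errors, together with differences in how efficiently fragments of different lengths cluster, easily account for it.

It will not affect your decision either. Endogenous content is a proportion, and 4.3 million reads estimate it far more precisely than you need. Even at 0.1% endogenous DNA, you would have roughly 4,300 human reads. The very low counts in the blanks are also reassuring, so there is no reason to requantify or repool.

Go ahead and rank the teeth by endogenous percentage, calculated with the same length and mapping quality filters throughout. Where two are close, favour the one with lower duplication and convincing terminal damage. If you pool the same library dilutions for deeper sequencing, you can use these read counts to fine-tune the volumes.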